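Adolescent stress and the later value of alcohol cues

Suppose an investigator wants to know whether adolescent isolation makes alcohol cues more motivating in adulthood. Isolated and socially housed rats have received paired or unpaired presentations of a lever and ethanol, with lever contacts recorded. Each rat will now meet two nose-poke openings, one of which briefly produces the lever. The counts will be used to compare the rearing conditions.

The rearing comparison depends on detecting conditioned reinforcement in the first place. With ethanol cues, an initial test can miss an effect that appears only in some subsequent sessions, and only among sign-trackers, the animals that engage the lever in training. Two conditions can therefore look alike simply because neither yet shows a preference.

Identify sign-trackers beforehand and schedule about four daily tests without ethanol. For each condition and session, compute:

Reinforcement = paired (active − inactive) − unpaired (active − inactive).

Analyze rearing, pairing, opening and session together, using corrected, preplanned contrasts. Contrast sign-trackers with other paired rats and report their proportion in each condition, since a different mixture could shift the average. Inspect both openings daily, because preference may fade again.

Brief habituation is no shortcut, as the first test may remain negative after it. Nor has exploration of the openings been shown to cause the delay. Evidence for late emergence is confined to one laboratory, and food cues elsewhere commonly work within one session without reported habituation. Investigators should confirm the time course locally.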